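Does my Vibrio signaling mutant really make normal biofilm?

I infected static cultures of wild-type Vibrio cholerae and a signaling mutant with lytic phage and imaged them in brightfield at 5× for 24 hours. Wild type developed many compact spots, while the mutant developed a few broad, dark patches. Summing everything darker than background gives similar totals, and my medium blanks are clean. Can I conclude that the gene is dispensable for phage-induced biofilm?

Those broad patches appear only in your mutant, which is a warning. Following lysis, matrix-deficient cells can aggregate, potentially supplying most of your mutant's signal. Blanks cannot reveal this.

Grow a strain lacking essential vps genes with phage throughout the experiment. If it forms similar patches, choose a maximum object area that removes them while preserving mature wild-type spots. Apply it everywhere, sum the retained inverted intensity, and report patches separately. Fresh infected null wells should score near zero. Verify the comparison by staining matrix, and rely on staining if sizes overlap.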